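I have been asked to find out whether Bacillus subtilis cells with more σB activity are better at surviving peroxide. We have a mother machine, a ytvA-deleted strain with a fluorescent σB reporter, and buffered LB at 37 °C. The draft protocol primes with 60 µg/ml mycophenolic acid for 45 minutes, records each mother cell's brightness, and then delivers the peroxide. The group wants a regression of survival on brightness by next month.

That regression needs a predictor that reflects induction, and at 45 minutes mine would be mostly baseline. Mycophenolic acid (MPA) takes roughly 190 minutes to give half-maximal signal, which then stays high. The draft looks better suited to 40 µM CCCP, whose transient response is halfway up in about 20 minutes. I could wrongly conclude that σB offers no protection.

I will time the tubing delay with dye, then image MPA alone every 10 minutes for at least 10 hours. Peroxide should arrive once (mean − baseline)/(maximum − baseline) stays above 0.9. My provisional booking is seven hours after MPA arrives, which is only an extrapolation until that pilot is done. Each pump switches at the intended arrival time minus the delay.

Each lineage's predictor will be its last five frames before peroxide, averaged, minus its pre-stress baseline. The population trace must be flat there, and exclusions can use only pre-challenge frames. Hours of guanine nucleotide depletion could change survival independently, so I will also record elongation and run DMSO and ΔrsbP controls.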